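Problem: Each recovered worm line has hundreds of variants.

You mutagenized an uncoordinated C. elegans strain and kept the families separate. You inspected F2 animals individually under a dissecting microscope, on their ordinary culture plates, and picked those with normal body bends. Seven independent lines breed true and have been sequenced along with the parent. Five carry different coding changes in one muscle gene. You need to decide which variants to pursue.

Diagnosis: Most of the variants are incidental products of mutagenesis, and the repeatedly hit gene is your best lead.

Repeated hits can deceive when isolates come from a prolonged competition, such as many generations at an advancing front, that would improve normal strains too. Those experiments need wild type carried through the same selection. Your animals were scored one at a time in the F2, so no race enriched for generally faster movers. The standard analysis applies.

Remedy:

1. Subtract parental variants, and check that the original mutation remains in each line.
2. Remove identical variants shared across unrelated families, which usually come from the stock or from calling errors.
3. Rank genes by independent coding or splice-site changes, allowing for length. Some muscle genes are enormous and collect hits by chance.
4. Backcross to the unmutagenized parent, and check that the leading candidate segregates with restored movement.
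5. Recreate one allele in that parent and score body bends before declaring the gene a suppressor.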